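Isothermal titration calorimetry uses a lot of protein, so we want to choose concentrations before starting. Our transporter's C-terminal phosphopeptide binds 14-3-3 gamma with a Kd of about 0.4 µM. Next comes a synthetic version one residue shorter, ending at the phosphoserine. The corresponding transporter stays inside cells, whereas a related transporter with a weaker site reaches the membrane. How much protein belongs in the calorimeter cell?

Trafficking data arise from two successive events, phosphorylation and binding. For phosphorylated fraction f and excess partner concentration P, occupancy is about f × P/(Kd + P). Trimming the last residue can reduce both terms, and their product may be too small to support export. Calorimetric heats come from a peptide with f equal to one, so only the change in binding carries over. Inferring a millimolar Kd from the trafficking would blame binding for both defects.

Instead, multiply the parent's Kd by about 3 to 25, giving roughly 1 to 10 µM. A well-shaped isotherm needs c = [sites]/Kd of around 10 or more, so load 100 µM 14-3-3 monomer and inject about 1 mM peptide. Subtract dilution heats, fit, and adjust, since this range is only a thinly supported guess.

Titrate the relative too, as the inactive mutant may prove the tighter binder. Then address f with brief kinase reactions and phosphate-affinity gels of cell extracts, including phosphatase and serine-to-alanine controls.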